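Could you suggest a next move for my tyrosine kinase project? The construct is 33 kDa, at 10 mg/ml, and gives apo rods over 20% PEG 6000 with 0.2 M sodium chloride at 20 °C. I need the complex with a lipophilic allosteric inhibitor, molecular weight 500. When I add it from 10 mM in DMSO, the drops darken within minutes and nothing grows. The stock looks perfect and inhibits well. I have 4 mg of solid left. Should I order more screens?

Hold off on the screens and try a different stock solvent. Once your DMSO is diluted, it can do little to keep almost 1 mM lipophilic compound dissolved in PEG and salt. The resulting precipitate can block crystallization, and the same trouble could follow you into new screens. Lowering the dose is a later option, because it may leave the allosteric site partly empty.

1. Combine 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. That makes 1 ml at 25%, 24.5%, 40% and 5 mM, respectively.
2. Dissolve your solid in it at 10 mM. Microliters per milligram equal 100,000 divided by molecular weight, so 1 mg takes 200 µl.
3. Mix 1 µl kinase with 1 µl reservoir, then add 0.2 µl of the new stock. You will have about 0.9 mM inhibitor against 0.14 mM protein, although the free inhibitor concentration may be lower.
4. Seal over your usual reservoir at 20 °C.
5. Set matching DMSO drops on the same plate. For both solvents, include one drop with buffer replacing the kinase and another with blank solvent replacing the stock.
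6. Inspect those controls. Precipitate without kinase implicates inhibitor solubility. Precipitate without inhibitor suggests that your protein dislikes the solvent or reservoir.
7. Collect data from any crystals and calculate an omit map, since your rods could grow with nothing bound.

The likely benefit is that Cremophor micelles go on holding the compound after dilution. That explanation is unconfirmed, experience with the recipe is narrow, and the proportions may not be ideal for your kinase. Let the paired drops decide, and stay with DMSO for any other inhibitors that already give you bound structures.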